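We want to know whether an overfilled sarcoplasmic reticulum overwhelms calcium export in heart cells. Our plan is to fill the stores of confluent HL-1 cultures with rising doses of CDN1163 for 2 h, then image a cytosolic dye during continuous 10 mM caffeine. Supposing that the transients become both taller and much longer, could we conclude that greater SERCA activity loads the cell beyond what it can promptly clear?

Your argument uses a single drug as a stand-in for a single mechanism. Two separate actions of a molecule will both grow with dose, so one can seem to cause the other when all they share is the molecule.

Here you would blame the long tail on the full store, and so report a drug's peculiarity as cardiac physiology. Under your conditions, expect CDN1163 to raise the peak and take half-decay from roughly 3 s to as much as 50 s. Yet other SERCA activators raise the peak with half-decays of just 3–5 s, so activation needn't slow clearance. CDN1163 may be hindering the Na⁺/Ca²⁺ exchanger, although that rests on decay alone and would need direct measurement.

To test your idea, add a chemically unrelated activator, and stop treating CDN1163 as the pure or maximal case. Express each well's rise above baseline as a percentage of same-plate vehicle, and record for two to three minutes so that you can time the fall to half that rise. Plot both against dose. A taller peak with near-vehicle decay supports greater loading. Treat markedly slowed doses as confounded, starting from an unvalidated cutoff of twice the vehicle half-decay and adjusting it to your replicate scatter.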